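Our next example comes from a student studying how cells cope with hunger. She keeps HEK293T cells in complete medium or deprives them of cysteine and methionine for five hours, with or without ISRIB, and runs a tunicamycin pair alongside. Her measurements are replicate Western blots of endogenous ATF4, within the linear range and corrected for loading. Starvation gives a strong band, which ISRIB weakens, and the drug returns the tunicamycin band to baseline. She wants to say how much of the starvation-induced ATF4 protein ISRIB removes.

The amount of ATF4 in a cell reflects transcription, translation and degradation together, and a blot registers their net result. A luciferase placed behind the ATF4 5′UTR captures the translational control but misses the gene's own transcription and the protein's turnover. During cysteine/methionine starvation, such a reporter rises weakly and can suggest that ISRIB has blocked everything when some induced protein remains. Had she measured light, we would send her back for a Western.

But look at what she measured. It is endogenous ATF4, under the very stress she is asking about. There is no proxy to calibrate, and ordinary densitometry answers her question.

So she subtracts the starved-plus-ISRIB intensity from the starved intensity, then divides by the difference between starved and fed. Her strong induction keeps that denominator comfortably away from zero. She does this for each replicate and reports the mean and its uncertainty. The tunicamycin lanes tell her the drug was active, and she can conclude that, at this dose and time, ISRIB partly suppresses starvation-induced ATF4.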